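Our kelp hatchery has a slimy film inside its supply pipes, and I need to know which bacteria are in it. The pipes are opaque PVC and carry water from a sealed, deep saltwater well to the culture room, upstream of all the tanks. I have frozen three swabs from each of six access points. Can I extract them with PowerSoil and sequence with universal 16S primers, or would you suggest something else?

Swabbing followed by a bead-beating kit is the standard route, and its weakness appears when the surface is living seaweed. The swab breaks host cells, beads can increase chloroplast carryover, and universal primers spend reads on that DNA. Blades are therefore often better washed with detergents and enzymes, with a slow spin to clear debris and a fast one to recover bacteria.

Your swabs came from dark plastic carrying well water that has not yet reached any kelp. There were no algal cells to damage and no kelp alginate to remove, so go ahead with your plan.

Put each swab head into a bead tube and follow the PowerSoil instructions, keeping the beating time constant. Mechanical disruption is useful for a sturdy pipe biofilm. Take an unused swab and a reagent blank through extraction and sequencing, and add a no-template PCR control. Confirm amplification on a gel, and sequence at your normal depth without a chloroplast allowance. Check agreement among the three swabs at each point before comparing locations.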